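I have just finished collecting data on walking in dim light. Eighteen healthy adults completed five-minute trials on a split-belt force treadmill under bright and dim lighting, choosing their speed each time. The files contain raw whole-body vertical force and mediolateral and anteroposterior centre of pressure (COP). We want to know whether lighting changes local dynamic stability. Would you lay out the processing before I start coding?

Above all, choose each fitting interval from the height of that signal's divergence curve. Expect the fast rise to occupy around 0.5–0.75 stride in vertical force, 1.5–2 strides in mediolateral COP and more in anteroposterior COP. A universal one-stride fit would mix rise with plateau in force while missing much of the COP rise. Guessing from waveform period can put the bend twofold too early, or fourfold or more for anteroposterior COP.

1. Extract an equal number of unfiltered strides from every trial, say 150. Spline-resample them to 200 points per stride.
2. Set a separate delay for each signal at its first mutual information minimum. Check the embedding dimension with false nearest neighbours, expecting about five.
3. Match every embedded point to its closest neighbour in another cycle. Average the natural logarithms of their distances t strides later to obtain y(t).
4. Extend and plot the curves until they flatten, giving anteroposterior COP the most room.
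5. Compute R = max(y) − y(0). Find the first crossings of y(0) + 0.1R and y(0) + 0.9R, and fit a straight line to the data between them. The slope is the exponent per stride.
6. Draw the fits on the curves and confirm that they span the fast rise. If a prolonged, gentle climb makes up most of the height, this rule is unsuitable.
7. Repeat with slightly different thresholds and curve lengths. These curves fluctuate enough for endpoints to matter, and your lighting conclusion should survive such changes.
8. Compare lighting conditions within participants, testing speed as a covariate. Speed has been linked to vertical and anteroposterior exponents and could hide an effect.
9. Add conventional step or stride fits wherever you compare with published values.

The durations above were judged by eye and may shift with equipment, embedding or detrending, so trust your own plots. This procedure selects a consistent part of each curve, but it has not been shown to be more reliable than fixed windows.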